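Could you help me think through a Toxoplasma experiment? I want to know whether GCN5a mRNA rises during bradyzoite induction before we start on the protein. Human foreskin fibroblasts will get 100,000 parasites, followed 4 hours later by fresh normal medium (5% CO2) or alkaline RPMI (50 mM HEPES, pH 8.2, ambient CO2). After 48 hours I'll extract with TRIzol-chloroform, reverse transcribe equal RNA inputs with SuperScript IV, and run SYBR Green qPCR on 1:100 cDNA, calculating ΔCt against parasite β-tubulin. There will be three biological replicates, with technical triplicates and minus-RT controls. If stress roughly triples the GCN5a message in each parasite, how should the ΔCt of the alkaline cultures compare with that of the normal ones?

Relative qPCR was developed for fairly uniform samples with ample template and a stable reference transcript. Infected monolayers contain mostly host RNA, and alkaline stress slows parasite multiplication, so equal RNA inputs may contain severalfold different amounts of parasite RNA. With parasite-specific primers, however, that shifts GCN5a and β-tubulin Cts together and cancels in ΔCt.

A change in β-tubulin message per parasite would not cancel. Tubulin expression is linked to division, so some decline under stress is plausible, and a twofold fall would make a threefold induction look sixfold. Hiding the induction would require tubulin itself to triple, which is unlikely. At 48 hours the cultures are still early in conversion, with many parasites dividing, so modest exaggeration is more plausible than a wrong direction. A second parasite reference would firm up the magnitude.

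Template abundance also matters, because a 1:100 dilution could leave few GCN5a copies in the stressed samples. This becomes limiting if Cts approach the mid-thirties and technical replicates scatter, in which case the same cDNA can simply be run less diluted.

With ΔCt defined as Ct(GCN5a) minus Ct(β-tubulin), and amplification close to doubling each cycle, the alkaline cultures should have a ΔCt about 1.6 cycles lower, since log2(3) is 1.58. A normal ΔCt of 7, for example, would become about 5.4, giving a ΔΔCt of −1.6 and roughly threefold induction. The raw GCN5a Ct need not fall, because the alkaline cultures will contain fewer parasites.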